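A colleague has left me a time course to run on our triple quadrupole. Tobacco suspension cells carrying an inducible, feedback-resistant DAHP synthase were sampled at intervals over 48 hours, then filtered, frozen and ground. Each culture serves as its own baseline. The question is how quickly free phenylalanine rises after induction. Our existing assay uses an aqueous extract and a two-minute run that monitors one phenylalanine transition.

Induction may build up arogenate, and about half of that would become phenylalanine in an unbuffered workup. Subtracting the baseline won't help, because the error grows with the response. Nor will a selective transition, since arogenate also converts in the instrument and gives the same fragments. I need alkaline handling above all, followed by proper chromatography.

I'll give 30–40 mg of each powder an hour on ice in 400 µL of 2:1 methanol:chloroform, spiked with 25 µM norvaline and 10 µM ¹⁵N-arogenate. I can make the label from prephenate and ¹⁵N-aspartate with prephenate aminotransferase, or omit it for a relative curve.

After 5 minutes at 20,000 × g and 4 °C, I'll transfer 175 µL and add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Then I'll vortex for 5 minutes, repeat the spin, and lyophilise up to 250 µL of upper phase. The residue goes into 100 µL of 80% methanol with 1 mM NaOH.

I'll replace the short run with zwitterionic HILIC, using an acetonitrile/water gradient with 5 mM ammonium acetate and 0.2% acetic acid. Monitoring the m/z 164 precursor in negative mode throughout should reveal two peaks. A standard will locate phenylalanine, and the later peak will give me arogenate.

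My check is f, the moles of ¹⁵N-phenylalanine at phenylalanine's retention time divided by the moles of label added, adjusted for aliquots and recovery. I want 0.05 or below. Artificial phenylalanine is roughly f times the starting arogenate, which could still matter late in the series. Norvaline would overstate arogenate recovery, so I'll correct that pool using the label.

I have no estimate of the bias in cultured cells. I'll therefore also work up early and late samples with water and no NaOH, looking for phenylalanine gained and arogenate lost.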